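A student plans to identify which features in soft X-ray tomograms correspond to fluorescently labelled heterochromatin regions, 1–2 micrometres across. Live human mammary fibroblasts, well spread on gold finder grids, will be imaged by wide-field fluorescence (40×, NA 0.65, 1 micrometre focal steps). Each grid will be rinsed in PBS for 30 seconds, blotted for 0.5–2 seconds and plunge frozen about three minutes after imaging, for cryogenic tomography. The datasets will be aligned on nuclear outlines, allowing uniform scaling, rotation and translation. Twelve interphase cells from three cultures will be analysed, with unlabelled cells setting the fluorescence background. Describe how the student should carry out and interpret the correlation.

The correlation depends on landmarks staying in place between imaging and freezing. Well-spread interphase fibroblasts move slowly, and alignment on the nuclear outline removes any shift or rotation of the whole nucleus. Within it, heterochromatin typically moves only a few tenths of a micrometre at most in three minutes. Brief rinsing and blotting should cause little lateral distortion. These displacements are small beside regions 1–2 micrometres across, so they should not change which features match.

The student should relocate each cell using the finder grid, set the fluorescence threshold from unlabelled cells, fit the nuclear outlines and record the residual error. Optical resolution is roughly 0.5 micrometres laterally and 2–3 micrometres axially, so matching should rely mainly on lateral position. Absorption inside labelled regions should then be compared with neighbouring nucleoplasm, summarising by cell and culture.

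Features that consistently coincide with the fluorescence across the twelve cells, probably the more strongly absorbing chromatin masses, can be identified as the labelled heterochromatin, with their fine boundaries taken from the tomograms.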